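A fertile maize plant that lacks a suspected fertility-restoring mutation seems to prove the suspect innocent. That reading can be wrong. New restoring mutations arise in other genes, and crosses favour them because only restored pollen works. Insisting that every fertile descendant carry the candidate can eliminate the right gene.

The wider difficulty is that an inflexible test, modelled on ideal examples, throws out true ones before anyone inspects them.

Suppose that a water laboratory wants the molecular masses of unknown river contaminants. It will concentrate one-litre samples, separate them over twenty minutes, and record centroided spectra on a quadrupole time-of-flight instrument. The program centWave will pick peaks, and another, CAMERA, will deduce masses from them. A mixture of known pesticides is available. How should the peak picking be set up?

Here too, software will decide what counts before a person looks, and the least ideal evidence is most at risk. A molecule often produces a strong protonated ion plus fainter companions, such as fragments or sodium-bearing forms. CAMERA needs at least two related ions. Just as one exceptional plant can cost the geneticist a gene, one rejected companion can cost the chemist a mass. The trouble here is faintness, though, so the remedy concerns intensity.

By default, centWave's prefilter demands three scans with intensity of at least 100. On centroided data from TripleTOF instruments, this can remove most companions while leaving the main peaks reassuringly intact. Other instruments may report larger numbers and escape. The laboratory should begin with the filter off, using `prefilter = c(0, 0)`, and avoid requiring closely matched peak shapes. It should then compare runs with the filter on and off, choosing settings that keep the companions visible in the pesticides' raw spectra.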